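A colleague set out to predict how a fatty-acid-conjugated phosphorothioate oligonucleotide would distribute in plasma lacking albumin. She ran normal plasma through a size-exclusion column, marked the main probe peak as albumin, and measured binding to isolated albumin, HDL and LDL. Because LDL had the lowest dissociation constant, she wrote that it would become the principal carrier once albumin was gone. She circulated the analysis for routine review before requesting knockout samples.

A carrier's share of a trace probe depends on its concentration divided by its dissociation constant, relative to every competitor present. LDL binds tightly but is scarce, and this analysis leaves out competitors that recognize the oligonucleotide itself. Among them, histidine-rich glycoprotein (HRG) combines low-nanomolar affinity with roughly micromolar abundance and a size resembling albumin's.

She should add HRG and transferrin, measuring affinities with and without the fatty acid. For each carrier, she should compute w = C/Kd from the molar concentration of sites and take w/(1 + Σw) as its share. She can then exclude albumin, allow for measured increases in other proteins, and group the shares by elution window. HRG may outscore LDL about tenfold, so the likelier outcome is a peak that remains at 60–80 kDa.

That expectation rests on sparse evidence, and HRG's role is unproven. She should check whole knockout plasma alongside free probe and unconjugated controls, then identify carriers by depletion and add-back. Until then, her original peak should be labeled only by size.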